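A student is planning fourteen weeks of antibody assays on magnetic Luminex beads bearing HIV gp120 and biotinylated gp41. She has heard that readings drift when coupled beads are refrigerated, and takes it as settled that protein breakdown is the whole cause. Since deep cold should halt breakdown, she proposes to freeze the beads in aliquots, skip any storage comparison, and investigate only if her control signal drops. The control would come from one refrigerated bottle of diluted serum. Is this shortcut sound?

**Question 1. How much of her reasoning can she rely on?**

The effect is real, since weeks at 4°C can shift these readings, particularly for biotinylated antigens. Unstable attached protein is the probable explanation, but ageing diluted serum and variation between runs may contribute. The beads do tolerate 24 hours at −80°C and one thaw, which makes freezing the right remedy to start with. It does not establish that her readings will be steady for fourteen weeks.

**Question 2. What could her shortcut miss?**

Drift can go upward, so an alarm set only for losses could let a false antibody increase through. Her bottle of diluted control might also change, leaving her unable to tell a serum problem from a bead problem. She should thaw control serum afresh for each run and follow each antigen in both directions. One correction for the whole plate cannot remove shifts that vary by antigen.

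**Question 3. What should she do instead?**

On finishing the coupling, she should immediately block and suspend the beads in PBS containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide at pH 7.4. For both a robust antigen, such as commercial gp120, and the suspect gp41, she freezes single-use aliquots at −80°C and retains some beads at 4°C. She assays the two sets together against a triplicate dilution series of freshly thawed control at 24 hours and again after four to six weeks. The second plate must also carry freshly coupled beads, which provide a reference whatever the mechanism.

A first-day difference exceeding replicate variation points to freeze-thaw damage. One that emerges later shows that storage matters, and the fresh beads indicate which set changed. Three matching curves mean that refrigeration sufficed for that interval, and direct any search for drift toward samples or detection reagents.

With working limits of a month refrigerated and six months frozen, she should run the comparison and adopt the frozen aliquots if they preserve the signal better.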